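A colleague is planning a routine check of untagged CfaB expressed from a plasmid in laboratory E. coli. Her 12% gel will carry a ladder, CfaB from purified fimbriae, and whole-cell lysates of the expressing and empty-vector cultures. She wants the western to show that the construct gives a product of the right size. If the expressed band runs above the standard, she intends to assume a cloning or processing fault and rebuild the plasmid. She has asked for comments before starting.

This plan risks discarding a good construct. CfaB runs more slowly in E. coli whole-cell lysate than it does when purified, so the result she would treat as a fault is what she should expect from normal protein. The empty-vector lane helps identify the band, but it cannot show where correctly processed CfaB belongs in a lysate.

She should add one lane containing purified CfaB mixed into empty-vector lysate, which brings the standard to about the native position. The important detail is to match that lysate to the expressing culture in buffer and cell density. Both standard lanes should contain the same amount of purified protein, with 500 ng a sensible start. She should mix every sample 1:1 with 2x Laemmli buffer, load equal volumes, and keep the plain empty-vector lane for background.

Real extra mass from an unintended tag or an uncleaved signal peptide would still leave a gap above the mixture, so she loses no ability to detect a fault. I recommend running the two standards side by side on the first gel and keeping the plasmid if its product aligns with the mixed one.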